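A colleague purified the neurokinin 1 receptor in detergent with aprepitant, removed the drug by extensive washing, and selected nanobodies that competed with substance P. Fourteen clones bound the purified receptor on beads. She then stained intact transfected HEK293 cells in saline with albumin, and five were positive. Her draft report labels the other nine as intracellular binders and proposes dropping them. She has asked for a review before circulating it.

Restain all fourteen clones with and without aprepitant before labeling or dropping any. An extracellular nanobody can need contacts with a bound drug, even when it was selected on thoroughly washed receptor. In plain buffer, it looks just like an intracellular binder.

Use aprepitant itself, since an analog may not support binding. Alongside it and vehicle, include substance P and at least two antagonists of differing size and substituents.

Treat cells with 10 µM ligand for 30 minutes at 4°C, then add an equal volume of nanobody for one hour at 250 nM final. Raise any ligand whose diluted concentration falls below about 100 times its Kd. Maintain saturation, typically with 5 µM, in every buffer through acquisition. Gate on a separate surface tag, and look for fivefold signal over ligand-matched, receptor-negative cells.

Clones that appear only with drug are candidate allosteric modulators and should be titrated with and without it. The report should list those that never stain as unassigned, pending a test on permeabilized cells.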